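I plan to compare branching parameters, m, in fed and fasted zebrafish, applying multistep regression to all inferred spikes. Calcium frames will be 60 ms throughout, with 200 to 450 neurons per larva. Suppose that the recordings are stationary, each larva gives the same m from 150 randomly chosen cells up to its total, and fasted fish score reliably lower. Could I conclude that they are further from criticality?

Best answer: People will ask about frame rate, since m is defined per time step, but yours is the same throughout.

Unequal cell numbers do suggest another trap, where a score tracks an unintended difference between samples. Protein gels can test soft, probably through trapped air, and be wrongly judged to have weaker networks. In calcium imaging, pooling a small, fixed group of neurons into slow frames depresses m, so a poorly sampled group can look less critical.

That requires the estimate to change with count across the range being compared. On your supposition, it is flat across that range, so recording 200 cells instead of 450 cannot explain the gap.

Yes, your reading is reasonable. Keep all the neurons, compare one value per larva, and report the group difference with its confidence interval.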